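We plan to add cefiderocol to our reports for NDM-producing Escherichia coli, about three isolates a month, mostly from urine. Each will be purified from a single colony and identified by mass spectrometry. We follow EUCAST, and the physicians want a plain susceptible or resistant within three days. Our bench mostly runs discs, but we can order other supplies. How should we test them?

Mixed growth is the usual worry with urine, but your purification deals with that.

I would think harder about turning a continuous measurement into a yes or no. When samples lie near the cutoff and the response depends on the test medium, a modest shift can carry many across the line, even past the band marked as doubtful.

Cefiderocol uptake depends on iron availability, so agar composition probably matters, along with disc brand and borderline MICs. In NDM-producing Klebsiella, discs can call many susceptible isolates resistant. I suspect the same risk in your E. coli, though I can't give its size, and it could cost patients one of their few options.

Don't take a small zone as proof of resistance, even below the area of technical uncertainty (ATU). With so few isolates, go straight to microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Inoculate at 5 × 10⁵ CFU/mL, incubate in air at 35 ± 1°C for 18 ± 2 hours, and report susceptible at ≤2 mg/L, subject to your current table. Running discs alongside should show whether your E. coli are affected. Meanwhile, let the MIC decide every resistant or ATU disc result.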